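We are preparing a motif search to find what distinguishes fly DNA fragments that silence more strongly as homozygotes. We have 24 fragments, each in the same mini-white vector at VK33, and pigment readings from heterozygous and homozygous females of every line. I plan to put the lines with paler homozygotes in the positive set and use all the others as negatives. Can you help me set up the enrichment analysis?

A search run now could miss real motifs because your negative set may contain silencers. At some sites, mini-white alone gives homozygotes many times the heterozygous pigment, so even a line that doubles may be silenced.

First measure the insert-free vector at VK33 in both zygosities, alongside test females of the same age. Score each fragment as its heterozygote/homozygote pigment ratio divided by the vector's ratio, propagating all four errors. Use scores clearly above 1 as positives and scores near 1 as negatives at this site. Set uncertain fragments aside, and then run the enrichment.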